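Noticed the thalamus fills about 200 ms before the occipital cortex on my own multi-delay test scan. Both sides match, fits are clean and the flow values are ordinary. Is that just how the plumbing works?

Yes, that is normal plumbing. The thalamus is fed by short perforating arteries that arise near the top of the basilar, mostly from the proximal posterior cerebral and posterior communicating arteries. Blood bound for the occipital cortex has to travel the length of the posterior cerebral artery, around the midbrain and out through progressively smaller, slower surface branches before entering the tissue.

Deep gray matter therefore tends to fill early, while the occipital cortex is among the last cortical regions, along with the border zones between arterial territories. A gap of 200 ms is unremarkable, and with symmetric timing, clean fits and ordinary flow values, there is nothing here to chase. The exact figure will shift with labeling plane position, delay spacing and the fitting model, so don't expect it to match a published value precisely.

You can carry on with the protocol as it is. If you are moving on to older participants, expect later arrival overall, and keep a longest delay of around 2.5 to 3 s so that the occipital signal is still well sampled. Save this arrival map too, since it makes a handy reference for later scans.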